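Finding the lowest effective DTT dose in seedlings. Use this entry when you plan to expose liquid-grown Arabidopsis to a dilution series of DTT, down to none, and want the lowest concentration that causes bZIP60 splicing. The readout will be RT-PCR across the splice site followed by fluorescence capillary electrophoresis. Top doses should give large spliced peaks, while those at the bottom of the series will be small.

1. **Prepare fresh genomic DNA, matched to the samples' unspliced template input.** The assay produces a faint spliced-size peak without splicing, and genomic DNA reveals its size. If you simply look for the first visible peak, even the zero dose can score positive.
2. **Amplify replicates of this DNA and a no-template reaction with the dose series, and load them in the same capillary run.** The background has to be measured under the conditions that the samples experience.
3. **Add IRE1 double mutant cDNA when available.** It also controls for reverse transcription, which genomic DNA bypasses.
4. **Inspect the no-template trace.** A peak at the spliced position points to contamination, so clean up and repeat before going on.
5. **Set the detection limit at the genomic DNA mean plus three standard deviations.** Background varies between reactions, so merely exceeding the mean is insufficient. Mark uncorrected signals under the limit "not detected above background." Strong responses at the top doses can be recognized without correction.
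6. **Subtract the genomic DNA mean if it is stable.** Otherwise the low doses are overestimated. The mutant should end up near zero, which tests the assumption that cDNA and genomic DNA give equal background.
7. **Report percentages only when template dilutions show both peaks are linear.** The abundant unspliced product tends to saturate and distort the ratio.
8. **If you need amounts without percentages, one option is a standard curve.** Reverse transcribe and amplify 1 to 1,000 copies of in vitro transcribed spliced RNA like the samples, and stay within the linear range. Copies per microgram equal N × D / m − B, with N the interpolated copies, D the cDNA dilution factor, m the micrograms of input RNA, and B the genomic DNA background in the same units. This formula already includes the subtraction. Bias from excess unspliced template has not been ruled out.
9. **Name the lowest effective dose.** Choose the lowest concentration whose replicates both clear the detection limit and exceed the zero dose.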